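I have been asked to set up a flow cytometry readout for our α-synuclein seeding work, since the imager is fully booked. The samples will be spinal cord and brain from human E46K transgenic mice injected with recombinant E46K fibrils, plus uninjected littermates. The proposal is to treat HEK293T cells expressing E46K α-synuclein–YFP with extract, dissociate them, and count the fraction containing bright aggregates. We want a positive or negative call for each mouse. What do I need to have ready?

The cell line matters more than my gates. Brain seeds from this pairing of mouse and fibril leave the E46K reporter at background, even when the animals are ill and full of inclusions. A cytometer cannot be relied on to rescue that, so I could end up calling diseased mice negative. Nobody knows why the line fails.

I need full-length E46K,A53T–YFP, which detects these seeds. Wild-type and A53T lines won't substitute. That result comes from brain extracts read as aggregate fluorescence per cell, so I must check my flow readout, and the cord samples, myself.

I'll take tissue with inclusions confirmed by staining, plus littermate tissue, precipitate the extracts with phosphotungstic acid, and put both on E46K, E46K,A53T, wild-type and A53T cells. After four days I'll compare each line with its own littermate background and image a parallel plate. Fibrils alone won't do as validation, because responding to them doesn't guarantee a response to tissue.

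I'll run the cohort on the double mutant once my gates separate confirmed positives from controls.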